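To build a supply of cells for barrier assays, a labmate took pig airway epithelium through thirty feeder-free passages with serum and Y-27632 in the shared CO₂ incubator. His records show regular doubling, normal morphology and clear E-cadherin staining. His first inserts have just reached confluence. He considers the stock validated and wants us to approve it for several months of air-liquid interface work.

Approval should wait, because none of those checks reveals the effect of prolonged expansion in room-air oxygen. Such cells form a monolayer, then nearly always round up and lift off within about a fortnight at the interface, whichever oxygen level they differentiate in. He should start again, maintaining 2% O₂ from isolation and moving to ambient oxygen only for differentiation, with Y-27632 retained throughout. Support for this rests on few replicates, so he should qualify each donor by following late-passage inserts for three weeks or more, checking attachment, resistance, cilia and mucins.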